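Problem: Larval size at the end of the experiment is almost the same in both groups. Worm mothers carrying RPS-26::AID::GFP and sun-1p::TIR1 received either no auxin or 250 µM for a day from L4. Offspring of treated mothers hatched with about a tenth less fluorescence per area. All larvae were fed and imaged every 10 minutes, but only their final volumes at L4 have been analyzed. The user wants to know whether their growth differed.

Keep the strain and dose, and calculate growth rates from the existing movies. A different TIR1 driver is needed when high maternal doses leave hatchling protein unchanged, as can happen with gld-1p. Here sun-1p has already produced the expected drop, so depletion worked. Protein and growth largely recover during L1, which lets final sizes look alike. Estimate volume V from straightened outlines, apply a three-point median filter, and fit d(ln V)/dt by robust regression over roughly 2.5-6 hours after hatching. Compare these rates between the treated and untreated groups.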